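"No response" can be the wrong verdict on mice tested ten days after a tumor vaccine. That date suits the rapid reaction to the vaccine's viral carrier, but T cells recognising the tumor antigen can take weeks longer, possibly because the two responses compete. In general, a cutoff fitted to fast performers turns latecomers into apparent failures.

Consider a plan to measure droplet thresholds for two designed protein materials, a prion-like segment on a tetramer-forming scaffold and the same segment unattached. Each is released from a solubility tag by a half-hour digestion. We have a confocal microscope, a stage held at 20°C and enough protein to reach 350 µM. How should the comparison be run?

These two samples may also respond at very different rates. The scaffolded version resembles the quick reaction to the carrier, and the free segment the lagging T cells. Timing both by the first could inflate the second's threshold, and with it the scaffold's apparent benefit.

Some weakly associating prion-like domains need 10–12 hours after full cleavage before droplets appear, probably because nucleation is slow. Until these materials are checked, clarity at two hours sets no limit on their thresholds. Seal both dilution series directly after adding protease, and compare them after the same incubation of at least 12 hours. Image again at 24 hours. If the wait was adequate, the lowest concentration with droplets should be unchanged; if it has dropped, keep incubating.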